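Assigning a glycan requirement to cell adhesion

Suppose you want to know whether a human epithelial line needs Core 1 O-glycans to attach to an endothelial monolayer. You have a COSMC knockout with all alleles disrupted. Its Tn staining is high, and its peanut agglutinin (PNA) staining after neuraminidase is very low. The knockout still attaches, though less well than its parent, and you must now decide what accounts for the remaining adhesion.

Calling the remaining adhesion "Core 1-independent" would assume an absence that has not been shown. The presumed pseudogene COSMC2 appears to substitute weakly for COSMC, letting the synthase C1GALT1 make some Core 1. Knock out C1GALT1 in the same line, then compare both mutants for adhesion and, after neuraminidase, for PNA binding by flow cytometry. Extra PNA binding in the COSMC mutant suggests surviving Core 1. Only adhesion that persists without the synthase should be called independent. Evidence for the backup comes from lectins, so identifying which proteins retain Core 1 requires mass spectrometry.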